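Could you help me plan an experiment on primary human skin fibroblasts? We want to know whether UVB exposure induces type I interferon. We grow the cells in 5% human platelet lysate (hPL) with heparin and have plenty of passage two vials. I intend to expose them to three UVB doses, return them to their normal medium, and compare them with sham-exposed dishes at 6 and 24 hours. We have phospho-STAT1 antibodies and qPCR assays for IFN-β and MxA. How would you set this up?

Start by finding out whether your sham dishes are resting. Platelet lysate can itself activate type I interferon signalling. If UVB adds signal S to baseline B, you see a fold change of 1 + S/B, so a raised baseline shrinks the response. Primed cells might also overreact. Shams grown only in hPL reveal neither problem. The evidence comes from one glioblastoma line and one product used with heparin, so your fibroblasts need their own check.

1. Thaw a vial in its usual medium. At the first passage, split it between hPL and 10% fetal bovine serum (FBS) without heparin.
2. Grow both for two or three passages. Treat this as a starting guess, since the time needed for activation to fade is unknown.
3. Seed unexposed cells at equal density in hPL, FBS, and FBS plus heparin, which tests heparin's contribution. Harvest at 6 and 24 hours from three independent cultures.
4. Blot phospho-STAT1, total STAT1 and a loading control, and measure IFN-β and MxA mRNA. Calculate ΔCt as target Ct minus reference gene Ct, subtract the mean FBS sham ΔCt to get ΔΔCt, and report 2^(−ΔΔCt). Use that calibrator for every medium, because separate calibrators would set each baseline to one.
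5. Confirm that the FBS baseline is low and stable across passages. Added interferon should clearly raise phospho-STAT1 and MxA, and transfected poly(I:C) should induce IFN-β. If the baseline remains high, adapt for longer or obtain cells never grown in hPL.
6. Bank the adapted cells, then run the UVB doses and shams in a single FBS lot with no hPL.

If both media give equally low baselines and similar responses, staying in hPL is reasonable. If you must keep it regardless, use early passages and confirm any induction in hPL-free medium. Do not rely on dilution, because signalling can persist at 2.5%.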